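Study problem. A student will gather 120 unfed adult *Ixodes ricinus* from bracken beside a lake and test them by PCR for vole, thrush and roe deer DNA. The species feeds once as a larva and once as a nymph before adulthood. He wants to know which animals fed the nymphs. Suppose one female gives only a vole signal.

**1. Most people would record a nymphal meal on a vole. Is that justified?**

Not yet. Some laboratory-reared, membrane-fed *I. ricinus* adults show larval-host DNA, even when the nymphal host is missed.

**2. Does that apply here?**

Labs get differing results, so he should test adults raised on different known blood at each stage, with controls never given the larval blood.

**3. What should he record?**

Unless many test adults show the nymphal host and none the larval host, he should write "vole, larval or nymphal meal, stage unresolved."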